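**SUC2-driven vein bleaching can persist despite a real cell-to-cell movement defect**

Arabidopsis movement screens often silence SULPHUR with an artificial miRNA (amiRNA) driven by the companion-cell promoter SUC2. You might expect movement mutants to lose the bleached halos around their veins. Yet the pectin mutants *pmr5* and *pmr6* keep clear, though reduced, halos while losing roughly half to two-thirds of dye movement across the leaf. Halos also persist with a SUC2-driven siRNA.

SUC2-driven amiRNA enters the phloem and crosses grafts normally from *pmr5* scions. Phloem delivery and primary plasmodesmata may bypass a secondary-plasmodesmata defect, but this isn't established, and partial loss may simply be harder to see in halos.

**What to do**

1. Drive the amiRNA from the epidermal ATML1 promoter, choosing a single-locus line with abundance similar to an established SUC2 reporter. This gives blade-wide bleaching, stronger silencing and no detectable graft transmission. Bleaching depends on the amiRNA moving into the mesophyll, a separate lineage connected to the epidermis by secondary plasmodesmata.

2. Screen M2 seedlings for partial regreening of the blade, which *pmr5* and, more weakly, *pmr6* produce. Comparing chlorotic area divided by rosette area with the parent's works as a score.

3. Before discarding a candidate for lower amiRNA abundance, compare its receiving/producing tissue amiRNA ratio (mesophyll/epidermis for ATML1) with the parent's, ideally alongside a hemizygous reporter or biogenesis mutant. A lower ratio supports impaired movement. With SUC2, the movement mutant *hasty* has both less amiRNA and a much lower epidermis/vasculature ratio.

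4. Distinguish movement from intracellular silencing. Check that AGO1 loading is normal, ideally with target mRNA unchanged in the epidermis but raised in whole leaves. Immunoprecipitating mesophyll-expressed P19, with captured amiRNA normalised to miR159, works to confirm reduced arrival.

**Limits**

The masking applies to these pectin mutants in Col-0 leaves. Its reach in other mutants or species isn't established, nor is a higher hit rate with ATML1. Root movement stays normal in *pmr5*, so normal roots don't exclude a leaf defect. Bleaching doesn't reliably track epidermal plasmodesmata counts, and a difference between reporters doesn't identify the affected channel type. SUC2 remains appropriate for phloem entry, long-distance transport and defects that clearly change its halos.

**Check before trusting halos**

Score the chlorotic fraction blind in about ten plants each of your candidate and its SUC2 parent, and measure carboxyfluorescein movement from the upper to the lower surface of matched leaves. Reduced dye movement despite clear halos reveals a transport defect that screening by eye could miss.

To screen for cell-to-cell movement in leaves, drive the amiRNA from ATML1.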